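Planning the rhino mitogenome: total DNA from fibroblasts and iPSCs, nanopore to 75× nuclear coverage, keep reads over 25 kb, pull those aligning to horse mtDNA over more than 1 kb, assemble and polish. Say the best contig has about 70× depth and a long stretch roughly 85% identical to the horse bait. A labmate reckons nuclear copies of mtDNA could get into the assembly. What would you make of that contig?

The first comparison is between the molecule and the size filter. A rhino mitogenome is a circle of roughly 16 to 17 kb, and nanopore reads a linearised copy once. Even a complete mitochondrial read therefore falls below 25 kb. Apart from rare multimers or chimeras, the filter discards all genuine mtDNA. Nuclear insertions of mtDNA, or NUMTs, pass easily because they sit within long chromosomal fragments, and they need only 1 kb of alignment to be collected.

Depth provides a second comparison. Cultured cells carry roughly hundreds to thousands of mitogenomes per diploid nucleus. At 75× nuclear coverage, that would give thousands-fold mitochondrial coverage or more, unless extraction or size selection depleted it. The observed 70× is instead close to nuclear depth, as expected for a nuclear locus if most sequence is in long reads. Rare mitochondrial multimers could reach that figure by coincidence, but would assemble as repeating mitochondrial units without nuclear flanks.

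The 85% identity does not discriminate, because both real rhino mtDNA and a reasonably young NUMT could be about that far from horse. Polishing would only make the wrong sequence more accurate.

The contig is most likely a NUMT, so the labmate's concern is justified. Check it for nuclear flanks and for frameshifts or stops under the vertebrate mitochondrial code. Then return to the unfiltered reads, keep those of roughly 8 to 17 kb that align to mtDNA over nearly their whole length, allowing for the circular junction, and reassemble. The result should be a circle of about 16 to 17 kb with intact genes and much greater depth before subsampling.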